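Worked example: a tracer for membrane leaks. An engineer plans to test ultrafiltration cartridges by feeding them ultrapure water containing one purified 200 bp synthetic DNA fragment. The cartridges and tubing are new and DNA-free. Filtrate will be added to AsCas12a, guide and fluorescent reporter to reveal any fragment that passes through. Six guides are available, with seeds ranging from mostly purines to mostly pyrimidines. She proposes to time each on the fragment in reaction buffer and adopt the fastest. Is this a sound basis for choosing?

A Cas12a fluorescence trace arises when the guide-loaded enzyme recognizes its target and begins cutting a reporter, separating fluorophore from quencher. The time taken to reach half the maximum signal summarizes how quickly a given guide produces a result.

A ranking made in buffer becomes unreliable when the real samples carry background DNA. Random DNA slows some AsCas12a guides severalfold more than others, generally sparing purine-rich seeds most, and such samples call for a comparison in background. The engineer's filtrate has no such component. Ultrapure water carrying one purified fragment through DNA-free equipment delivers only that fragment to the reaction. Her trial in buffer thus represents the working assay, and seed composition gives her no reason to overrule it.

She should run the six guides in triplicate at equal concentrations of enzyme, guide and target, following fluorescence at 37°C. After subtracting no-target controls, she records when each trace first exceeds half its maximum. The guide with the shortest half-time in buffer is the one to use for the cartridges, whatever its seed.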